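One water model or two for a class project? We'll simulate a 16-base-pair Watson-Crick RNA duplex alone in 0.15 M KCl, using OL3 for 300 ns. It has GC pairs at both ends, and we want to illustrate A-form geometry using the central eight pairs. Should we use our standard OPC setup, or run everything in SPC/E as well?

End fraying is what people usually raise, but you're leaving four pairs at each end out of the analysis.

A second solvent earns its cost when a structure relies on delicate contacts that a slight imbalance between models might break. That is probably what happens in RNA-protein complexes, where polarizable O3P with ff19SB/OL3 can disorganize the protein, and even OPC can disrupt interfaces and intricate RNA folds over microseconds. Those systems need an SPC/E comparison.

Your molecule is a plain duplex, with no protein interface or tertiary fold to lose, and simple RNAs are little affected by OPC. Use your standard setup with its matching ions, equilibrate normally, and measure the central pairs.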